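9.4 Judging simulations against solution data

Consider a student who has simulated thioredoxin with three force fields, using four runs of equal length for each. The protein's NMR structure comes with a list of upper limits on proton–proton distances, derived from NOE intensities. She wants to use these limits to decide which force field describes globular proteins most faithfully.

Because the experiment averages over conformations, scoring runs individually exaggerates disagreement. She should pool each force field's frames and convert each distance d into R = [mean(d^−p)]^(−1/p), taking p = 3 for windows up to roughly the tumbling time and 6 for much longer ones. The score is max(0, R − limit), averaged over all restraints. Large violations concentrated on one residue call for an assignment check, since one error can reverse the order.

Thioredoxin alone cannot establish a ranking, because proteins differ and metrics trade off. That requires dozens of proteins and several metrics, analyzed in mixed-effects models with force field fixed and protein random.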